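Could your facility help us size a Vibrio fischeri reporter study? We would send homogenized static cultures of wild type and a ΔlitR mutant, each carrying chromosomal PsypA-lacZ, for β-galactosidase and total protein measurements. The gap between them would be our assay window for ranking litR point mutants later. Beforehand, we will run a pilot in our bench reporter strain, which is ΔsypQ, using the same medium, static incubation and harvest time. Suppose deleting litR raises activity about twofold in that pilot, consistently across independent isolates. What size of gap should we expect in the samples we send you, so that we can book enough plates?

Can I carry the twofold gap over? Independent isolates make a stray mutation unlikely. Medium and harvest time match. That leaves sypQ, which is needed to make the Syp polysaccharide. The pilot strains cannot build that matrix, while the submitted strains can.

Would that affect both submitted strains equally? Probably not. LitR restrains biofilm formation, so I expect the litR mutant to put more cells into a pellicle or clumps in static culture. The pilot compares two relatively dispersed populations. The real experiment may compare populations living quite differently.

Is that enough to rival a twofold effect? Oxygen can run out within tens to a hundred or so micrometers of densely packed, respiring cells. Visible clumps reach that scale. Buried cells may then make little new enzyme while still contributing protein. If half the mutant biomass accumulates reporter at a quarter of the induced level, twofold becomes about 1.25-fold. Those fractions are illustrative, but they are not extreme. Blocking polysaccharide assembly could also alter envelope signaling, so the pilot effect may itself depend on the sypQ deletion.

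Does homogenizing fix this? It makes sampling more even, but cannot undo hours of different expression. Could the matrix instead raise the signal by holding cells near air? It could, so I am only moderately confident of the direction. I am more confident that the pilot does not establish the size.

My expectation is a gap well below twofold, possibly too small to detect. For planning, I would assume roughly 1 to 1.3-fold, which is a poor window for ranking point mutants. Book one initial plate with wild type and ΔlitR in both sypQ backgrounds, using about six cultures each. If the gap survives only in ΔsypQ, rank the point mutants in that background and size the booking from its variance.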